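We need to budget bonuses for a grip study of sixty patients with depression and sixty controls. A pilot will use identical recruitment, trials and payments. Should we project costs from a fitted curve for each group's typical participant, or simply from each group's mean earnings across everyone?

Means merge people who behave differently, and steady contributors can obscure changing ones, much as a thick surface ring of bacteria hides growth on a well's floor when their stain is measured together. Always-hard responders can be about three times as common among patients, exaggerating low-reward willingness and masking the others' high-reward deficit. Results vary across labs, so anyone interpreting motivation should count them and compare groups with and without them.

That misleads only when you want to know about a component, however, and you want the total bill. Someone who always squeezes hard must still be paid, so belongs in the estimate. Use mean earnings across everyone, multiply each group's mean by sixty, and add your usual contingency.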